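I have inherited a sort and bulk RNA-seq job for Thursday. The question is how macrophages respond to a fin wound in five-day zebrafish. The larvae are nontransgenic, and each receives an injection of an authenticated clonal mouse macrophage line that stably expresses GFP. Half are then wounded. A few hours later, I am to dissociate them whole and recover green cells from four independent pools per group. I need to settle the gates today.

The standard approach is to collect live GFP singlets and call them macrophages, and its weakness is that GFP identifies only whatever expresses the reporter. That matters in mpeg1.1:GFP larvae, where metaphocytes, dendritic-like cells, NK-like cells and neutrophils use the same promoter. With those fish, I would need independent evidence of identity before pooling RNA.

My hosts, however, carry no transgene. Their cells can transcribe *mpeg1.1* without making any GFP. The only cells producing it belong to the injected clone, whose identity was established before it entered the fish. Crossing in another macrophage reporter would add nothing.

I will therefore use the ordinary gates. Uninjected larvae will define background and autofluorescence, and cells from the culture flask will show me where the positives lie. I will keep the dissociation cold, process wounded and control pools in alternating order, and collect viable green singlets with identical settings. Then I will make the libraries and compare the groups as planned, reporting the response of this transplanted macrophage line.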